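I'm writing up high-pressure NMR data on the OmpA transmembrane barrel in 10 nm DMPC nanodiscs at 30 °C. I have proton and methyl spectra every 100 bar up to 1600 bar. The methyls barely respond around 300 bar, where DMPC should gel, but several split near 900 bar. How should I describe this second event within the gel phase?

Lipids sharing a nanodisc with a small protein can gel about 600–650 bar later than protein-free lipids, as if their melting point were 10 °C lower. Your expected midpoint is therefore 60 × (30 − 25) + 600 ≈ 900 bar, so the splitting may mark gelation itself. Offsets vary between proteins, so plot acyl-chain intensity from your own proton spectra against pressure and reassign the phases around its sigmoidal inflection. Above that point, describe the outer lipids as gelled, adding that simulations suggest the two shells nearest the barrel remain largely disordered.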